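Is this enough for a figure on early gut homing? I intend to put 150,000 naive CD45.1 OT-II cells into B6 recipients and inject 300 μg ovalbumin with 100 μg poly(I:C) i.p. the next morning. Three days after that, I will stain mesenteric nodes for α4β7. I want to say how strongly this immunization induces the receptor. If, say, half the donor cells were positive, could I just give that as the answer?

You need one more group, because that percentage would partly reflect your 150,000 cells. With this immunization, transfers in the 50,000–200,000 range give a higher day 3 α4β7+ donor fraction in mesenteric nodes than 5,000 cells do. Nobody knows why, but you should expect it.

Give additional mice 5,000 cells from the same preparation, immunize them identically and take their nodes on the same day. Use the same stain and gates, and calculate the α4β7+ percentage of donor cells for each mouse. Then subtract the 5,000-cell mean from the 150,000-cell mean and put a confidence interval on the result. A Welch interval, with mice as replicates, will do.

Don't try to justify your dose with day 5 samples. The fractions have converged by then, so you would miss the effect. Going down to 50,000 cells won't get you out of it either.

In your figure, show both groups labeled by transfer size, and state the day 3 difference in percentage points with its interval.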